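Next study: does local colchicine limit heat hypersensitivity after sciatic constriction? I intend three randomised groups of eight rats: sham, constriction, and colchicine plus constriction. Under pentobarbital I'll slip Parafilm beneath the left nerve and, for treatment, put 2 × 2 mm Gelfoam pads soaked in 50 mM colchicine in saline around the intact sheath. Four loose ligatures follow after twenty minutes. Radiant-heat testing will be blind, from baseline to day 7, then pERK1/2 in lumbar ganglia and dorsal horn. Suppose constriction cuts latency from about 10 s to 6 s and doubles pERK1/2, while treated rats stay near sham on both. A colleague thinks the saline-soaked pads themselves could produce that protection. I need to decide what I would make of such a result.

Each pad holds roughly 5 to 10 µL, depending on thickness. That much saline equilibrates with tissue fluid within minutes to hours, whereas constriction drives hypersensitivity for days. To explain your result, the pads would have to prevent nearly all of a four-second latency drop and a doubling of pERK1/2. Brief wetting cannot plausibly do that, and gelatin would provide lasting cushioning only if trapped beneath the ligatures. Colchicine, by contrast, dissociates from tubulin slowly, so a twenty-minute exposure can disrupt axonal transport for days.

The dose deserves more attention. At 50 mM, or about 20 mg/mL, each pad carries roughly 0.1 to 0.2 mg. Complete absorption from two would approach 1 mg/kg in a 300 g rat, enough for systemic effects. With Parafilm underneath and the pads removed before ligation, uptake should be only a fraction of that. Local nerve damage could also lengthen withdrawal times, but it would have to offset the hypersensitivity almost exactly while leaving pERK1/2 near sham, which is a less likely reading.

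I would take the result as evidence that colchicine limits heat hypersensitivity and the accompanying ERK activation, with the saline pads a very unlikely cause. Remove the pads and rinse before tying, and record weight, gait and opposite-paw latency. Giving both other groups saline pads and the same wait would answer your colleague without extra animals. Blocked transport of injury signals is a plausible mechanism, although this design cannot separate it from colchicine's anti-inflammatory action.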